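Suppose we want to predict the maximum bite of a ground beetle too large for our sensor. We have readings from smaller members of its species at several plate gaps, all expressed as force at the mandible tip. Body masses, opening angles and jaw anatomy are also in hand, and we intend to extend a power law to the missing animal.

Each reading is peak force, a·m^b, times the fraction f available at opening angle θ and mass m. Therefore:

log F = log a + b log m + log f(θ, m).

The observed exponent thus equals b plus the slope of log f on log m. That slope can take either sign, because the optimum may move with mass: small beetles can open wider yet sit nearer theirs. Assuming one curve can reverse the correction.

So fit curves and optima by size class, normalise each by its maximum to get f, and extrapolate from F/f. Shifting optima are little studied, so check yours by plotting them against mass.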